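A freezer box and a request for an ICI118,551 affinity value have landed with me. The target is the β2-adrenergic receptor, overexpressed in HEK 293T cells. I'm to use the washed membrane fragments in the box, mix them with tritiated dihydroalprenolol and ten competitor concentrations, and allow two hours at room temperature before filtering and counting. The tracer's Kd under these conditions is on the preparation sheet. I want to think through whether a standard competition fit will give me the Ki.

This receptor and competitor ring a bell. In live HEK 293T cells read by bystander BRET, the low end of an ICI118,551 series lifts the signal after two hours at room temperature, even when internalization is blocked. For that assay I would incubate on ice.

My material, though, is washed membrane, and I am counting radioactivity on a filter. The fragments cannot traffic receptor to a cell surface, and they have no cell interior from which to release tracer. There is also no luciferase for receptors to approach, since a bound ligand counts the same wherever it sits. I have a fixed receptor pool and a direct measure of binding.

So I'll do the usual things. I'll subtract nonspecific counts, defined with excess unlabelled propranolol, express the remainder as a percentage of specific binding without competitor, and fit one site. Then Ki = IC50 / (1 + [tracer]/Kd), using the Kd on the sheet.

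The tubes will have their two hours at room temperature, and I'll report the Ki from that fit.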